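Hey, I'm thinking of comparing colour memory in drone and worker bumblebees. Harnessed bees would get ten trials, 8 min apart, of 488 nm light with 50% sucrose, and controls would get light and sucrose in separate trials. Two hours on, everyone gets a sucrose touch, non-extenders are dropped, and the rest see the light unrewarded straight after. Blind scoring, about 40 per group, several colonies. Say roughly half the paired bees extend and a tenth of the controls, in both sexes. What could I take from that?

You could conclude that both drones and workers learn the light–sucrose association and remember it two hours later, with no apparent sex difference among sucrose-responsive bees.

I did wonder whether the sucrose touch just before testing could prime them to extend to any light. But your controls get the same touch, the same screening and the same earlier amounts of light and sugar. If that arousal were driving the response, they would extend about as often as the paired bees. Only a tenth do, so sensitisation alone can't explain the 40-point gap, which depends on pairing. Roughly 20 of 40 against 4 of 40 is convincing in each sex, and I'd keep the touch, since it removes bees that can't or won't respond.

With those numbers, the difference between paired drones and workers has a 95% interval of roughly ±20 percentage points, so I'd say they performed similarly. Describe it as two-hour memory for a rewarded 488 nm light, since that's the one stimulus you tested.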